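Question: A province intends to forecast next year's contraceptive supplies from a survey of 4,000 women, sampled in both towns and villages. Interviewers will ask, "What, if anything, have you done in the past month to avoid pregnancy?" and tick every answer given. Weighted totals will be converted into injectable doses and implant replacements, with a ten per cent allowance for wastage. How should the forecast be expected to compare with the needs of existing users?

Model answer: The calculation treats anything unmentioned as unused. Wherever people must produce their own list, they may omit items that they would recognise if asked. The reasons are untested, but something arranged long ago may not register as a present action, and something concealed may emerge only once trust has grown.

Here those items could be an implant fitted two years earlier or injections hidden from a husband. Each omission removes a client from the forecast, so it may run low. The wastage allowance is meant for other losses and could be far too small to cover the gap.

It is unsafe to assume that women always volunteer clinic methods. Naming each method can raise modern prevalence by anything from a couple of points to around ten, and can double reported implant and injectable use in urban or rural sites. Results elsewhere are mixed, so no fixed multiplier is justified.

The province should pilot in both towns and villages, following the open question with a description of every unmentioned method, for every woman, over the same month. It should record the stages separately and compare them by method and site. Because prompted answers may include overreporting, large gains should be checked against insertion or injection dates, and across interviewers, before orders are placed.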